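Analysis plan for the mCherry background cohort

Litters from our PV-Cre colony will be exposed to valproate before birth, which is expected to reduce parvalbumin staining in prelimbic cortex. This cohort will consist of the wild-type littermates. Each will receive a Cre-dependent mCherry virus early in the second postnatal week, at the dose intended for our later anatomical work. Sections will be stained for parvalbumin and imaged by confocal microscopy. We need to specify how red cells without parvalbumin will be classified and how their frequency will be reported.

A hasty report could present these cells as interneurons that valproate has deprived of their marker. Such neurons do occur in the neonatal prefrontal cortex of exposed PV-Cre mice, where they contain Cre and are therefore open to a Cre-dependent virus. For Cre carriers, access should be judged by staining treated and control animals for Cre at the injection age. If Cre holds, labeled cells without parvalbumin are retained and compared between groups.

This cohort is wild type. Whatever valproate does to parvalbumin, these animals have no Cre to activate the construct, and the ordinary interpretation of leak applies. We will proceed as follows.

1. We will confirm the absence of the Cre allele with a second tissue sample taken at perfusion.

2. We will match the virus lot, titer, volume, coordinates and expression time to those of the later work, so that the background estimate applies to it.

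3. We will set the mCherry threshold on uninjected tissue to exclude autofluorescence, and then hold the imaging settings constant.

4. We will count all mCherry-positive cells in evenly spaced sections through the injection site, with the parvalbumin channel hidden.

5. We will then score each cell for parvalbumin. This describes which cells show background expression, but both classes count toward the leak total.

6. For each animal, we will divide the number of labeled cells by the tissue volume sampled. We will report the individual densities with their mean and spread, and identify the litter of each pup.

If the background is high enough to obscure the labeling we intend to study, we will lower the dose or change the preparation and repeat the check. Every red, parvalbumin-negative cell in this cohort will be entered as leak.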